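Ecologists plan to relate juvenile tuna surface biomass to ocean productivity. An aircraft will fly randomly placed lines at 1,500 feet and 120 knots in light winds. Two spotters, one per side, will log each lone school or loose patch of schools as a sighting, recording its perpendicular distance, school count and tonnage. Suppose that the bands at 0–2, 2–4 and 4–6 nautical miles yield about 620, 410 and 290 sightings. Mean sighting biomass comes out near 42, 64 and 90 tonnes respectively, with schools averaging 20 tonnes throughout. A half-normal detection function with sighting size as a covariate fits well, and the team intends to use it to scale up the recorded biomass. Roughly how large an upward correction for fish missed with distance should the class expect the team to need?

Sightings fall with distance while their size rises, which suggests that small groups are being missed and a substantial correction is needed. But the target is biomass, and randomly placed lines should put about equal amounts in equally wide bands, so compare the tonnage recorded.

The inner band holds 620 × 42 = 26,040 tonnes, the middle 410 × 64 = 26,240, and the outer 290 × 90 = 26,100. At 20 tonnes per school, each contains about 26,000/20 = 1,300 schools. Neither biomass nor school count declines.

Could missing small groups explain this? That would raise mean sighting size, but also lower the total. Even if the 620 − 290 = 330 absent sightings were just lone, average schools, the outer band would be short by 330 × 20 = 6,600 tonnes.

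Could overestimated distant tonnage conceal a loss? School size stays constant, so inflated school counts would probably be needed, and they would have to cancel the loss almost exactly in two bands. A real increase in fish away from the aircraft is implausible with random lines. A blind strip underneath could depress the inner total, but would not explain why the outer two match.

The likelier explanation is that grouping changes with distance. Schools logged separately nearby may be logged as one loose patch when seen obliquely from afar, giving fewer, larger sightings containing the same fish. The half-normal can fit that decline well while mistaking merging for missing. Its size covariate does not help, because recorded size would itself depend on distance.

The class should expect essentially no upward correction for distance within six nautical miles, a factor of about 1.0. I am fairly confident of that, though the merging is an inference, and fish missed equally at all distances remain unmeasured. The team should treat the survey as a strip transect and divide recorded biomass by area covered, since the fitted correction would probably inflate it.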